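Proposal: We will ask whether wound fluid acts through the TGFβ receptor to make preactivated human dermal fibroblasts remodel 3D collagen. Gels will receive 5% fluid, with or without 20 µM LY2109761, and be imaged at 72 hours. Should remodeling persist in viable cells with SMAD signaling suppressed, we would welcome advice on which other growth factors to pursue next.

Review: Your fallback treats whatever survives one dose of one blocker as independent of its target. But a blocker that touches a second process feeding the same readout reports both effects as one. Catalase, used to measure peroxide's share of honey's antibacterial action, also weakens inhibition by another ingredient, methylglyoxal, so peroxide gets too much credit.

Your receptor risks getting too little, because this drug can supply the remodeling that you would ascribe to other growth factors. In these cells, LY2109761 suppresses remodeling near 2 µM but induces it at 20 µM, even without TGFβ, probably through an off-target action involving MEK–ERK. Your SMAD and viability checks would both pass.

The next experiment should therefore be a titration against remodeling itself. Use 0.25, 0.74, 2.2, 6.7 and 20 µM, with and without fluid, matching DMSO at no more than 0.2%. Pursue other factors only if remodeling survives a dose that silences SMAD and, given alone, raises neither remodeling nor phospho-ERK.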